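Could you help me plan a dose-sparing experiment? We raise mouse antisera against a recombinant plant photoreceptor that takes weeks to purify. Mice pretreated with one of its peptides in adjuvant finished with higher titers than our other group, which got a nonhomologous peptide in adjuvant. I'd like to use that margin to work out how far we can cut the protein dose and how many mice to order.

First establish that you have a gain to trade for protein. A nonhomologous control can pull titers down to roughly a third, even when it seems nonimmunogenic after priming. Your entire margin could be that loss, in which case cutting the dose may just weaken your antisera. How often this occurs is unknown because evidence is sparse, so you must measure it.

1. Repeat at your usual protein dose with concurrent test-peptide, control-peptide, adjuvant-only and buffer groups. Adjuvant alone is the essential addition.

2. Order about 16s²/d² mice per group for 80% power, plus extra for multiple comparisons. Here s is the standard deviation of log10 titers, and d is the smallest worthwhile log gain. Don't use your current margin as d.

3. Run ANOVA on log10 titers with Tukey intervals. Proceed only if the test peptide outperforms both adjuvant alone and the control. If only the control has dropped, you have no demonstrated saving. Broad intervals call for more data.

4. If the gain holds, test decreasing protein doses, with peptide-primed and adjuvant-only mice at each. Choose the lowest dose that reliably meets your required titer.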